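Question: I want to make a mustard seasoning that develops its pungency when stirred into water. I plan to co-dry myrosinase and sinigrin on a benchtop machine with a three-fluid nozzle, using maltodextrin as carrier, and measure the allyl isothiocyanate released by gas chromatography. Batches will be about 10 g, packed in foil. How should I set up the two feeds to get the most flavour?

Best answer: You are putting a large catalyst and a much smaller substrate into one droplet, and asking them not to react yet. As water evaporates, slow-moving molecules tend to accumulate in the early crust, while quick ones spread into the still-liquid interior. Burying the catalyst for protection may thus give it the longest access to its substrate.

Myrosinase in the core could split some sinigrin during drying, sending your volatile flavour up the exhaust and leaving a weak powder that seems to have damaged enzyme. Garlic alliinase gives over 20% less product when fed inside, probably through this sort of early contact. For mustard it's only a suspicion, since the reaction could be slower or the enzyme more sensitive to the surface.

Start with sinigrin in the inner channel and myrosinase in the outer. Try 3% maltodextrin and 2.5 mL/min for each, a 120 °C inlet, and an outlet at or below 50 °C. Then make a batch with the channels reversed, and compare both with separately dried powders blended at the same loadings. Add fresh myrosinase to any weak sample after dissolving: recovery points to insufficient active enzyme, and none to lost sinigrin. Keep the enzyme outside unless that comparison favours the reverse.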